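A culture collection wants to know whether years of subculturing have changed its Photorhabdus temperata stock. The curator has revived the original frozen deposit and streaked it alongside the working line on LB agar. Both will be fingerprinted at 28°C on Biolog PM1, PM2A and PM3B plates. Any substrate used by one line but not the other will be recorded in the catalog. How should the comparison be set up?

Start with how a well gains color. Respiring cells reduce a dye, so, as a rough model,

color above background ≈ F × R × U,

where F is how well the fluid permits respiration, R is the availability of the other required nutrients, and U is the ability to use the test substrate. The curator wants to compare U. If F or R is small, both lines look blank and real differences disappear.

**F comes first because it affects every well.** The standard fluid, IF-0a, reportedly inhibits growth and respiration in Photorhabdus. Replace it with sterile ammonium-free M9: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, at pH 6.8, with 1× Dye Mix A.

**R determines the supplements.** Carbon wells need nitrogen, and the Photorhabdus strains examined could not use inorganic forms. PM1 and PM2A therefore get 0.05% w/v Casamino Acids, kept low because amino acids also supply carbon. Nitrogen wells need carbon, so PM3B gets 20 mM D-mannose and no Casamino Acids. Check that mix with glutamine against no nitrogen, since ammonium is an unsuitable positive control.

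**U can now be measured.** Suspend 48-hour colonies of each line in the appropriate mix at 85% transmittance. Bring 0.12 mL to 12 mL with the same mix for each plate, load 100 µL per well, and read triplicate plates every 15 minutes for 48 hours at 28°C. Curves consistently above their own plate's negative control show respiration, though not necessarily growth. Compare those calls between the lines.

The recipe rests on thin evidence from other Photorhabdus species, so check F for P. temperata beforehand. Give M9 and IF-0a identical cells, dye, mannose and Casamino Acids. With R and U held equal, paler color in IF-0a points to the fluid.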